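Dear colleague,

A fly geneticist would assume that the customary 37 °C shock is the best way to switch on a heat-controlled gene and start salivary gland nuclei copying their DNA together. In fact 35 °C synchronises them better, probably because the hotter pulse blocks transcription and cells recover unevenly.

Implant makers meet a similar surprise. They grow water-loving polymer on gels to prevent scarring, but a thick coat can scar worse than none, probably because it is rough, while a very thin one protects. The mechanisms differ, but in both the stronger treatment defeats its own purpose. Now to your proposal.

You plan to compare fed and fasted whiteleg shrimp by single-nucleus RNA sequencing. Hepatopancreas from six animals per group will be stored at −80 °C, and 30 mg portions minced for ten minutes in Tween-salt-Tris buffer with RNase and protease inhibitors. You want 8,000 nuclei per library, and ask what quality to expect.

You have adopted a standard strength without trying anything milder. When a step both makes and harms its product, the standard may lie well beyond the best setting. Your lysis is the hot pulse or the thick coat, and I expect badly degraded nuclei and a shortfall. You might mistake that for incomplete release and lyse harder. Inhibitors block enzymes, so don't count on them against detergent.

The flies still need some heat, but you need no Tween. Experience with this tissue, though qualitative, is that freezing and thawing in buffer already frees the nuclei, which probably leaves them open to attack. Move each portion from dry ice into 1 mL of cold salt-Tris buffer without detergent. Mince for one minute, then pipette for 30 seconds each with a P1000 and a P200. Allow no lysis incubation, and strain through 40 µm and then 20 µm before washing.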